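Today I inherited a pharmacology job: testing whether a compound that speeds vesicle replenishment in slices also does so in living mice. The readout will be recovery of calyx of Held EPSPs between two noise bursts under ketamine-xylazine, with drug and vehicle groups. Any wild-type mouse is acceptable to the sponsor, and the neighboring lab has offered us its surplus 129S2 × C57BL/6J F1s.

I should order C57BL/6J mice aged 30–60 days and concentrate on cells firing below 20 Hz in silence. The free hybrids fire spontaneously about twice as fast, probably depressing their synapses in advance, so sound would leave little recovery to fit. I will measure every cell's spontaneous rate, analyze quiet cells separately, and check that the compound leaves firing rates unchanged. Since the strain evidence is sparse, I will first confirm that quiet vehicle cells drop to roughly 60% of their pre-sound EPSP slope.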